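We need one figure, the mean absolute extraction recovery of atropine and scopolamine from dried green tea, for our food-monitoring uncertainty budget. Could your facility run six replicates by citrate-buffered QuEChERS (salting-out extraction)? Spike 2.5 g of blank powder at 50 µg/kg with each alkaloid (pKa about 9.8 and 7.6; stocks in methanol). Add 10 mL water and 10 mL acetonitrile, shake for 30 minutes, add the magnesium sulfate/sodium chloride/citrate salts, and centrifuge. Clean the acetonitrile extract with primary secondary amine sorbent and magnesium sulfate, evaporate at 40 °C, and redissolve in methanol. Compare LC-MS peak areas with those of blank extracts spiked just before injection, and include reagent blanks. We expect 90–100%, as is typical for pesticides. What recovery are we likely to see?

Each sample receives 125 ng of each alkaloid. Comparison with blank extract spiked just before injection cancels ion suppression, but every earlier physical loss counts against recovery.

Water and 30 minutes of shaking should dissolve much of the fresh spike. The salts then separate the liquid into two layers and buffer it at about pH 5 to 5.5. At that pH, a pKa of 9.8 leaves less than 0.01% of atropine neutral, and a pKa of 7.6 leaves less than 1% of scopolamine neutral. Both are therefore water-soluble cations, unlike the mostly neutral pesticides behind the 90–100% expectation.

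The acetonitrile layer contains water and can carry ion pairs, so recovery should far exceed those neutral fractions. However, with similar phase volumes, 90% recovery requires a distribution ratio of about nine. Ratios of one to three, more plausible for these cations, give 50–75%. The remainder is discarded with the aqueous layer, and binding to tea solids may add to the loss.

Later steps cannot restore that material. The amine sorbent mainly retains acids, and neither alkaloid is appreciably volatile at 40 °C. Both are esters, so some cleavage is possible if the cleaned extract is left basic, which would lower recovery further.

A reasonable expectation is therefore roughly 50–75%, possibly lower, although pKa alone cannot fix the value and the two alkaloids may differ. Alkaline partitioning would probably improve recovery, but the result would describe a different method, whereas the uncertainty budget needs the one used for monitoring.

Run the six replicates as specified, expecting recovery well short of 90–100%. Report a separate mean and standard deviation for each alkaloid, and treat the shortfall as a bias to correct, carrying the uncertainty of that correction into the budget.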